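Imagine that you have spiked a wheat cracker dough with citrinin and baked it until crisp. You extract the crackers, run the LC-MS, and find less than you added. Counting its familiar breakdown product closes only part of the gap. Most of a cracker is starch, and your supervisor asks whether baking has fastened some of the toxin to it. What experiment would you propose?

Many of you would choose methyl glucoside, because it resembles one unit of starch and needs no digestion. Unfortunately, citrinin can vanish in its presence without leaving detectable conjugates. Nobody knows why, and you might wrongly conclude that binding never happens.

So use the polymer. Dry 200 µg citrinin onto 100 mg moistened soluble starch and heat for an hour at 140 °C. Release small fragments with 100 µL heat-stable α-amylase in 2 mL water, allowing half an hour at 95 °C. Precipitate with acetonitrile, centrifuge, dilute, and collect accurate positive-ion masses.

Now, which mass? Ester formation removes water, but the products you can readily see have also shed carbon dioxide. Write down 369.154, then add 162.053 for each further glucose. Search only for the intact ester and you may miss everything.

Run starch and citrinin separately as controls, and look for early-eluting peaks that fragment to 207.102. These assignments still await NMR, so test them yourselves: heating citrinin with ¹³C₆-glucose instead of ordinary glucose should move 369 up by 6.020.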